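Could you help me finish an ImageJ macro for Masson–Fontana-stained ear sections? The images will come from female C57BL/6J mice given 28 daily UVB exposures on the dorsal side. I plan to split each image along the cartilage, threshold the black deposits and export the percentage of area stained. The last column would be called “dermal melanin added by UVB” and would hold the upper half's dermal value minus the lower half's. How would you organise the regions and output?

Change that last column. In these mice, shaded-face dermal melanin falls below unirradiated levels as the exposed face darkens, so your subtraction exaggerates the increase.

Add matched, unirradiated mice with identical depilation and anaesthesia, and stain their sections alongside the others. Have the macro export four area fractions per mouse, covering dermis and epidermis on each face, plus a two-face total for each layer. Compare each output with its control counterpart, using the totals to judge net gain. Fill your final column with dorsal dermis minus the controls' mean dorsal dermis.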